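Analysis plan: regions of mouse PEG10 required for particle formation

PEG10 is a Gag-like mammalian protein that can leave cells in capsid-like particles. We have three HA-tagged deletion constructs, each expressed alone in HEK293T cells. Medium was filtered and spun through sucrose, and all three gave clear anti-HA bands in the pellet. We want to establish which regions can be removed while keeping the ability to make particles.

A pellet band arises whenever protein leaves cells in something small enough to pass the filter and able to sediment through sucrose. Particles qualify, but so could membrane fragments carrying aggregated PEG10. A mutant that builds no particles could therefore give an intense band, and we will call no region dispensable without electron microscopy.

1. We will transfect the deletions, full-length PEG10 and empty vector in parallel, using our intended expression system.

2. We will measure pellets and lysates by the same anti-HA blot. Release of pelletable PEG10 will be calculated as 100 × (mutant pellet/lysate) / (full-length pellet/lysate).

3. For the deciding measurement, we will fix producer cells at harvest, around 48 hours, and examine thin sections. Every construct will be imaged, however normal its release. We will survey the plasma membrane, cytoplasm and extracellular space in independent transfections, with full-length PEG10 defining normal morphology and empty vector defining background.

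4. We will interpret the readouts together. A band with normal buds and free particles supports particle formation. A band with only dense membrane patches suggests defective assembly. Little or no band suggests a scission defect if particles are tethered, or a targeting defect if they are intracellular. Expression with neither band nor structures suggests early assembly failure.

5. Where the readouts disagree, we will image the pellet, since sections can miss rare or irregular particles. Protease protection cannot decide the matter, because vesicles also shield their contents.

If only aberrant structures appear, we will report that the region is needed for recognizable particles under these conditions, allowing that its removal may cause misfolding. Unimaged constructs will remain undetermined. Evidence for such misleading bands is thin and concerns HIV-1 Gag, so our paired blots and images will be the check on whether PEG10 behaves similarly.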